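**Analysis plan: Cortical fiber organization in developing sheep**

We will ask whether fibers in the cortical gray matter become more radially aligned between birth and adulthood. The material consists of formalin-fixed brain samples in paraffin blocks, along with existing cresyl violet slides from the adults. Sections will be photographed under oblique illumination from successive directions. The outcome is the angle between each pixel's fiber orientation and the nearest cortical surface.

All ages will be scanned as newly cut 5 µm sections still in paraffin. Dewaxing would lose gray matter orientations in noise, and staining restores only some, so using the existing adult slides could create a false age effect.

Exposure will be set on waxed tissue and held through a full rotation in 15° steps. After diffuser correction, opposing peaks will give orientations as (φ₁ + φ₂)/2, modulo 180°. Because the benefit of wax is not well quantified, we will require coherent cortical orientations across neighboring sections before any slide enters xylene.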